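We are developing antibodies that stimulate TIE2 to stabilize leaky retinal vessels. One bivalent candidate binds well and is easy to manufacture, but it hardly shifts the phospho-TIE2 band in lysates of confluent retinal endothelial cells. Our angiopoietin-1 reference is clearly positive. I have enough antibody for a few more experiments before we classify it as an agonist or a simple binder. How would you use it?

Most people would run more blots with higher doses and extra time points. Those may all stay flat if the antibody activates only a small junctional pool, because every lysate dilutes that pool with the rest of the cell's TIE2.

Spend the material on microscopy. Incubate confluent coverslips for an hour with an antibody titration, vehicle, isotype control, angiopoietin-1 or angiopoietin-2. Fix and label total TIE2, phospho-Tyr992 and nuclei. Make sure that your candidate neither blocks the staining antibody nor binds the secondaries.

Acquire matched, unsaturated images and mark several hundred random cell boundaries per group without seeing the phospho stain. Your endpoint is phospho-TIE2 divided by total TIE2 inside those boundaries, after background subtraction. Classify the candidate as a weak agonist if that value reproducibly exceeds the negative controls in three or more separate experiments. Reserve "simple binder in this assay" for negative images with sound controls.

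This extends a method based on angiopoietins in overexpressing umbilical vein cells, so confirm that TIE2 knockdown removes your retinal signal.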